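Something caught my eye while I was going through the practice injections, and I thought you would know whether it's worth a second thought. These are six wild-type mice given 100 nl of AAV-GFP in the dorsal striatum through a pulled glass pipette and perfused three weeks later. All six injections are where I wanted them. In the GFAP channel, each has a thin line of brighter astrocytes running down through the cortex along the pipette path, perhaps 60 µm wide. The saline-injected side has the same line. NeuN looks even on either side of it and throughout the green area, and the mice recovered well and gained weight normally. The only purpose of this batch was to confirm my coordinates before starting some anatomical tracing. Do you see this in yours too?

That is a normal pipette track, and it isn't worth a second thought. Astrocytes upregulate GFAP wherever a pipette passes, and a narrow line is expected at three weeks. It stands out in cortex because resting astrocytes there express very little GFAP.

The matching line on the saline side shows that it comes from the insertion, and the even NeuN throughout the green area gives no reason to suspect viral toxicity. With six out of six on target, your coordinates are confirmed and you can start the tracing with the same technique.

A few habits will help with that next batch:

- Leave the pipette in place for five to ten minutes and withdraw slowly to limit backflow. Stray labelling of the overlying cortex matters in tracing, because its axons can be mistaken for striatal projections.
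- Check the GFP channel in these six brains for cell bodies along the track, which will tell you whether you have any backflow to deal with.
- Keep the age of the mice and your skull levelling the same so that the coordinates carry over, and check the spread in the first brain if you change serotype or tracer.

Save an image of the track, too, as it is a handy record of your trajectory.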